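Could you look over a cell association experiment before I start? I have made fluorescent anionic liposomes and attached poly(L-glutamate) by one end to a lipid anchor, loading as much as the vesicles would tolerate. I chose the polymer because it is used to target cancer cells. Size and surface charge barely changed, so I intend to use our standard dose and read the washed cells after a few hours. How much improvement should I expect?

Your chains are tethered at one end and tightly packed, which probably makes them a shield. Despite the unchanged charge, plan for about a tenth of bare-liposome association. A roughly tenfold gain calls for adsorbing the polymer onto poly(L-arginine) instead. These estimates derive from just one ovarian cancer line, and other grafts, such as hyaluronan on CD44-rich liver cancer cells, can improve uptake. Therefore, test your particles at 1, 3, 10 and 20 times the standard dose against bare ones at the standard dose. Compare background-subtracted, brightness-corrected signal per dose below saturation.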